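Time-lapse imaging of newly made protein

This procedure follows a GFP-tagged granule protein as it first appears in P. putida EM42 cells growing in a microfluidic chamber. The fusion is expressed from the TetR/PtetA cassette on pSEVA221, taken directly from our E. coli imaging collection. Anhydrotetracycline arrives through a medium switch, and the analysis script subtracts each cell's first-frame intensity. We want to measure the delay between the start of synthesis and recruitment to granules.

The cassette has changed hosts without being adapted. Although well repressed in E. coli, it can be nearly fully active in P. putida, even on this low-copy backbone. Expect induction of about 1-fold, in which case the medium switch marks no start of synthesis at all.

1. Put plain GFP into the same cassette and backbone. This separates promoter behaviour from the folding and localisation of the tagged protein.
2. Prepare reporter and empty-vector cells of both species. E. coli confirms that the construct and inducer work, while empty vector gives each host's autofluorescence.
3. Supply parallel chambers with zero or 0.5 µM anhydrotetracycline, and image at zero, one and two hours. Keep illumination and exposure fixed and avoid saturated pixels, so that intensities are comparable.
4. Turn off first-frame subtraction. It makes a cell that was bright from the outset look like one that never expressed anything.
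5. Take the median cell intensity for each condition and calculate (induced − empty)/(uninduced − empty). Plot the distributions too, because two dark samples can overlap just as two bright ones can.
6. If both P. putida distributions are bright and the ratio is near one, record the cassette as constitutive. Skip the dose series, since no smaller dose will supply the missing off state.
7. In that case, retune or replace the regulator and repeat these checks. The present plasmid may show where the protein settles, but cannot time its first arrival.
8. Once the distributions separate and untreated cells are dim enough, titrate the inducer and film the tagged protein. Confirm that fluorescent foci are absent before the switch, since this is the output the experiment depends on.

Do not discard a plasmid on its name alone. Other labs report anything from weak to strong Tet induction in this species, including with cassettes called TetR/PtetA. The evidence for complete failure is thin and its cause unknown, so let your own images decide.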